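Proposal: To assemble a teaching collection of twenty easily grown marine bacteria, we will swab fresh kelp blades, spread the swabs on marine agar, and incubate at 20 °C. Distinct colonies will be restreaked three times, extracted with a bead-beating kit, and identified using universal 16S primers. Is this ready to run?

Review: Many marine bacteria will not grow on plates, but a collection of easy growers does not need them. What made me pause was the pairing of abrasive sampling with primers that also recognise the host. When kelp swabs are extracted directly, chloroplasts can claim many of the reads, probably because surface cells are torn open. Community surveys therefore benefit from a detergent–enzyme wash, a slow clearing spin, and bead-free extraction of the pelleted bacteria.

That interference requires host DNA to reach the PCR. Here the template comes from colonies restreaked three times. Chloroplasts cannot multiply on agar, so any that the swab picks up are left behind, and the beads will have only bacteria to break. Swab, plate and extract as proposed.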